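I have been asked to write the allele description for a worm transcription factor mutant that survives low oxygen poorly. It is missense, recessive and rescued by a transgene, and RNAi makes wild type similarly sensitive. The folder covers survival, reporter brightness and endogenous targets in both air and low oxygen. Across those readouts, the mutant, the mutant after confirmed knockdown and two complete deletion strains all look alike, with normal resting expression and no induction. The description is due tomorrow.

Is there any reason to hesitate over loss of function? Recessiveness and rescue can mislead when a signal-controlled factor gets stuck repressing. In that situation, having the altered protein is worse than having none. I would expect target expression below that of the deletions, and I would expect it to climb when the mutant product was depleted.

Here the mutant is indistinguishable from animals without the protein. It matches both deletions in expression as well as survival, so I am not relying on two different defects happening to kill worms alike. Knocking it down changes nothing, and since depletion was confirmed, I can trust that negative result. There is no harmful activity to explain.

I will use the ordinary classification, with no need for a suppressor screen or extra crosses. The deletions also tell me that the factor is needed to induce these targets, which is all I need to say about its role.

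My entry will read: "This recessive missense allele causes loss of function and behaves like a null in the assays used. The gene is required for target induction and normal survival in low oxygen."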